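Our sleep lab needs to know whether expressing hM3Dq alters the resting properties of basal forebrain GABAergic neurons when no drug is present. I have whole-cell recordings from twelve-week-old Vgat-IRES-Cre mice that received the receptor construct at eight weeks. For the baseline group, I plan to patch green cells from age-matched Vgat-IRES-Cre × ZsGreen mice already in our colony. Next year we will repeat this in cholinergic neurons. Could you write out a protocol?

The most important change is to label your baseline group by adult viral injection too. Your receptor went into cells with active Cre in adulthood. ZsGreen marks cells that had Cre at any time, which in this cross can include most of the region's cholinergic neurons. A difference in cell type could therefore look like an effect of hM3Dq.

1. Obtain a fluorophore-only AAV such as hSyn-DIO-mCherry, matching your receptor vector's serotype. Serotype 10 works here, and a few times 10^12 genome copies per ml is a sensible starting titer.
2. Confirm your atlas coordinates with a pilot injection.
3. Deliver about 30 nl on one side in eight-week-old Vgat-IRES-Cre mice. Include Cre-negative littermates and a few animals for histology.
4. Wait four weeks. Partial coverage is fine, because you need only a few cells per slice.
5. Examine the Cre-negative brains. If they show label, reduce the titer or switch batches.
6. Run Vgat in situ hybridization. In the recording region, divide double-labeled cells by all mCherry cells, aiming for at least 95%. Also stain for ChAT, which should overlap very little. Experience differs between labs, so rely on your own counts.
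7. Once these checks pass, cut 250 µm coronal slices in cold NMDG solution.
8. Patch red cells away from the injection track, filling them with biocytin for later identification, and compare them with your receptor group.

For next year's work, a ChAT-Cre cross is ordinarily as trustworthy as virus in the basal forebrain, with roughly nine in ten labeled cells or better being cholinergic either way. Both need verifying by ChAT staining, and the occasional cross animal with obvious off-target expression must be excluded. For this particular question, though, use viral controls again so that both groups sample the same population.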